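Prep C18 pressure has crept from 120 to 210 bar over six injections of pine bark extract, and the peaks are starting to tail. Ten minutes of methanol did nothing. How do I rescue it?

The likeliest cause is polymeric procyanidins stuck on the column head, followed by a clogged inlet frit. First remove any guard and recheck the pressure. If it drops to normal, replace the guard. If pressure stays high with the column disconnected too, the blockage is in the system.

Otherwise, reverse the column if the maker allows it and run to waste, bypassing the detector, at a quarter to half your usual flow. Use five column volumes of 10 percent methanol, ten to twenty of 70 percent aqueous acetone, which dissolves tannins much better than methanol, and five of isopropanol. A 250 by 21 mm column holds roughly 55 mL. If brown material is still emerging, keep washing, and try a few injections of DMSO for stubborn residue.

Re-equilibrate in the normal direction and run a standard. Persistent high pressure calls for a new frit, while tailing at normal pressure suggests a void or permanently fouled packing, which means repacking or replacement.

Before the next run, remove the polymers on polyamide or a disposable C18 cartridge, then dissolve in starting mobile phase, let it stand and filter.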